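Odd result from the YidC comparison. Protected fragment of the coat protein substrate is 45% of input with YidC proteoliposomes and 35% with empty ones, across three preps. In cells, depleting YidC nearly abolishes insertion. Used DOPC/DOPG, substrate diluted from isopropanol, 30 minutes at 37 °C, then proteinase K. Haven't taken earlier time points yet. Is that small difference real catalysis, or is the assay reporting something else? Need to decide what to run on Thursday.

My best bet is that the assay mostly reports spontaneous insertion, with any YidC rate advantage hidden by the late endpoint. The ten-point gap could be catalysis, but doesn't establish it. In order of likelihood:

1. Both reactions have nearly plateaued. Coat proteins can enter DOPC/DOPG unaided, so compare initial rates, at lower temperature if necessary.
2. The bilayer is too permissive. Try DOPE/DOPG at 70:30 or E. coli polar lipids. About 5% diacylglycerol can further suppress spontaneous insertion.
3. Some protection comes from aggregation after solvent dilution. Use less substrate, mix rapidly and keep isopropanol around 1% or below.
4. The vesicles differ, or there is little active YidC. Take the empties through the same detergent removal, match lipid concentrations and check incorporation by flotation.

On Thursday, run both vesicle types at 25 °C, sampling at 0.25, 0.5, 1, 2, 5, 10 and 30 minutes. Pipette straight into ice-cold proteinase K (about 0.5 mg/ml), digest for 30 minutes, then add PMSF and TCA precipitate. Include no-vesicle and Triton controls for protease-resistant material, plus a zero point with protease added before substrate to test the quench.

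A faster initial rate with YidC supports catalysis, especially if it later scales with YidC loading and drops with an inactive mutant. If the curves overlap, change the lipids next, then try cell-free synthesis of the substrate with vesicles present.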